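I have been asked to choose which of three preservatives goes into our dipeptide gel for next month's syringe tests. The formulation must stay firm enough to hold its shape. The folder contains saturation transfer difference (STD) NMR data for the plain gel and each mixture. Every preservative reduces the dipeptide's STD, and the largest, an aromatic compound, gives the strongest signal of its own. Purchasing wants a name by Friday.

Normally I would call the aromatic compound the strongest displacer and reject it, but that assumes a fixed supply of sites. Fibres can grow by taking in additives, even large ones that keep exchanging. Slower release and a larger free pool both reduce gelator STD, so I could be discarding the firmest formulation.

I need two more measurements per candidate, plus a control at equal dipeptide concentration. Fully relaxed proton NMR against a coaxial standard, after the signals settle, gives me solid fraction = 1 − visible/total concentration. Carbon-13 cross-polarisation magic angle spinning on undried gel tells me whether the preservative has become rigid.

If it shows broad peaks and STD, with more dipeptide solid, I will shortlist it as a possible stiffener. Weak STD without rigid peaks suggests surface contact, which may be harmless. Neither signal, with more dipeptide dissolved, points to softening. Sharp peaks matching the pure preservative would send me to powder diffraction to check for separate crystals.

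These patterns may not carry over to our gelator, so I will measure storage moduli before ordering, treating gaps near 10% as possible noise.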